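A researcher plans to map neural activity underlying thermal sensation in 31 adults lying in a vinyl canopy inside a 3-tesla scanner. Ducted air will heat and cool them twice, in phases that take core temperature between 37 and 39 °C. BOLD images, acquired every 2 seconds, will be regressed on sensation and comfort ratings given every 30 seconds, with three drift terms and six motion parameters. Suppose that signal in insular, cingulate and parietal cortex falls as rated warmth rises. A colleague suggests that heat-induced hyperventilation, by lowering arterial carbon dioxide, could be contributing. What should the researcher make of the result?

BOLD reflects blood oxygenation, which depends on blood flow as well as neural activity. Lower arterial carbon dioxide constricts cerebral vessels and reduces the signal even when neural activity is unchanged.

The heating here is sufficient for that to matter. Hyperventilation commonly begins once core temperature has risen by about 1 to 1.5 °C, and near 39 °C carbon dioxide can fall by roughly 5 to 10 mmHg. At roughly 3% of cerebral blood flow per mmHg, that could lower grey-matter BOLD signal by a percent or more, matching or exceeding a typical neural response.

The direction and timing also fit. Carbon dioxide will tend to be lowest during the hot phases, when warmth ratings are high. Motion parameters do not measure it, and drift terms cannot separate two effects that follow the same slow cycles. Averaging 31 people preserves a bias that they share. Nor does the regional pattern settle the matter, because vascular reactivity varies across cortex and is substantial in these regions.

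The researcher should record end-tidal carbon dioxide and preferably hold it at each person's baseline during heating, since regression will struggle to separate such correlated signals. Brief skin warming at stable core temperature would provide a complementary test. As designed, the negative correlation cannot be attributed to neural coding of warmth, because hypocapnia could account for much or all of it.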